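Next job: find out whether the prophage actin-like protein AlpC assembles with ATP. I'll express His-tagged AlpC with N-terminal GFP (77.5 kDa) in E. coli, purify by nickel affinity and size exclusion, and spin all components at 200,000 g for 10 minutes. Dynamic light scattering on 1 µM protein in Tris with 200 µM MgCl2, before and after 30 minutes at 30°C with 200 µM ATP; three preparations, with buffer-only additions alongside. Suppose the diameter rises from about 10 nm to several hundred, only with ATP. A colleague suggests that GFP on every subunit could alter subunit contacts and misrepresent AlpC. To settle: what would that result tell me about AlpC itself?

Following the protein from the cells, nickel affinity and size exclusion should leave most contaminants, free GFP and aggregates behind, and the spin removes large particles already present. You therefore start with soluble fusion, for which 10 nm is reasonable. It could then aggregate at 30°C, but your buffer-only additions would show that, and 200 µM magnesium and ATP should not precipitate in Tris.

GFP could alter contacts, but to mislead you it would have to create an ATP response that AlpC lacks. GFP does not bind ATP, and its weak dimerization, with a dissociation constant of roughly 100 µM, is slight at 1 µM. It might hinder assembly or modify bundling, which would matter more for a negative result or for kinetics.

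At the final step, scattering strongly favours large particles, so much of the protein could remain unassembled and barely register. The diameter is also that of an equivalent sphere, so it gives neither filament length nor shape.

The result would be good evidence that AlpC itself assembles in response to ATP, most likely into filaments or bundles, and you need not remove GFP to conclude that. Pelleting would give the assembled fraction, and electron microscopy the structure, if you want those next.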